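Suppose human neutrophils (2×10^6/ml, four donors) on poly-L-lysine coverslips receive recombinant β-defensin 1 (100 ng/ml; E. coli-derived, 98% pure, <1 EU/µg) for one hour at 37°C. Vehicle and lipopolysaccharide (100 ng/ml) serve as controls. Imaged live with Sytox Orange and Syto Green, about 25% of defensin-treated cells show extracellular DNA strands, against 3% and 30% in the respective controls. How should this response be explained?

Because the peptide comes from E. coli, endotoxin could accompany it through purification and into the well. At 0.1 µg/ml of peptide and under 1 EU/µg, the cells receive less than 0.1 EU/ml, or roughly 10 pg/ml of lipopolysaccharide. That is about ten thousand times less than the positive control, which gives a similar response. Such traces can at most modestly prime neutrophils, and are very unlikely to drive a quarter of them to release DNA within an hour. Even a tenfold underestimate would leave a thousandfold gap. Other impurities total about 2 ng/ml, with no particular reason to suspect activity.

Once in the well, the peptide, at roughly 25 nM, may partly adsorb to surfaces, but that would only lower the dose. This concentration is far below the micromolar levels at which cationic peptides typically damage membranes directly, so simple lysis is unlikely. Any activation by poly-L-lysine is already included in the 3% vehicle value.

At the readout, Syto Green labels DNA in intact cells, while Sytox Orange reaches extracellular DNA and the nuclei of leaky cells. Scoring strands separates traps from merely dead cells, and live imaging avoids the fixation and washing that can smear or remove DNA.

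The response is best explained as β-defensin 1 inducing neutrophil extracellular traps, about 22 percentage points above background and approaching the lipopolysaccharide response. Residual endotoxin is too scarce to account for it, although the signalling pathway remains unidentified.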